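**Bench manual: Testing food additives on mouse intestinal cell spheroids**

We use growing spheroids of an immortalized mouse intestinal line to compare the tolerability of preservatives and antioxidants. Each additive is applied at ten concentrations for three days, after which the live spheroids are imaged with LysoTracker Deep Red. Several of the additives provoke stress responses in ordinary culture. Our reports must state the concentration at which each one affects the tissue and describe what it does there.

Read the summed Deep Red signal as a provisional measure of living tissue, and expect harmful additives to lower it. Searching for a stress-induced increase would pass over additives that stop growth. The dye gathers in the viable outer layers, and any slight brightening during arrest is outweighed by the smaller size.

1. Seed so that controls stay under roughly 450 µm, because spontaneous core death would confuse the result.
2. Assay ATP in extra wells on the dosing day to establish the starting level.
3. Apply the additives together with a caspase-3/7 probe to reveal apoptosis. Include concentrations far below those causing visible damage, since fluorescence may halve at a severalfold lower dose.
4. After exposure, add Deep Red to 20 nM. Track uptake on the first plate and use one reading time thereafter to keep loading consistent. Expect a plateau to begin near eight hours.
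5. Export summed intensity, mean intensity, area, and perimeter²/(4π × area). A collapsing spheroid can spread and seem to grow, but this index then climbs above one.
6. Divide by the vehicle values and fit a downward curve. If a shallow drop from slowed growth precedes a deeper one from killing, give each an EC50 halfway between its own plateaus.
7. Assay ATP in the same wells to test the interpretation. Look for similar curves and EC50 values within about twofold, and check for a low-dose ATP drop that imaging missed.
8. Interpolate the concentration at which ATP ends where it began. Tentatively report growth inhibition below it and killing above it. Intact spheroids with preserved mean intensity and little caspase signal support the former, while dimming with caspase activation supports the latter.

This approach rests on limited work in prostate cancer spheroids, so step 7 is essential for intestinal cells. Repeat that validation for exposures beyond four days, additives that affect lysosomes, or another LysoTracker dye.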